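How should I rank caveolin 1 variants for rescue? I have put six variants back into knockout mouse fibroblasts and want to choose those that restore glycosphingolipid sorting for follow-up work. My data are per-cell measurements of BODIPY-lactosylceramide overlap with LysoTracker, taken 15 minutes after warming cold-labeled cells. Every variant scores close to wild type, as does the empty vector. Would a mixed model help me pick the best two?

Repeat the labeling with 5 µM albumin-complexed probe present for a full 3 hours at 37 °C, followed by a wash and a 1-hour probe-free chase. You cannot rank rescue until empty vector differs from wild type. Caveolae bud slowly and other routes probably carry most early uptake, so the defect emerges with prolonged excess. No model can recover it from a condition in which it has not developed.

Add 20 nM LysoTracker Deep Red late in the chase and image live. Calculate F, the background-corrected BODIPY intensity inside the LysoTracker mask divided by whole-cell intensity. Then calculate rescue as (F of empty vector − F of variant) / (F of empty vector − F of wild type). Compare variants at similar expression levels, and include normal caveolin 1 as a reference. Retain cold-binding and 15-minute samples as controls that should match.

This phenotype has limited support and varies among labs, so first verify that the denominator clearly exceeds your replicate variation in several clones. The ranking will apply only to lipid-loaded cells.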